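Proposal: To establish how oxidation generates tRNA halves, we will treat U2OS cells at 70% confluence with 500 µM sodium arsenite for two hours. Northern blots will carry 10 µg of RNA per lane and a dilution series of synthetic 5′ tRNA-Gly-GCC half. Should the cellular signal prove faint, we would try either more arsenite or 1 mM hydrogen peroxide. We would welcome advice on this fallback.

Review: A faint band usually casts doubt on the probe or transfer, but your synthetic standards will reveal trouble with either. What both fallbacks assume is that yield simply tracks the strength of the stress. Where a product builds up through one process starting and another stopping, an agent that affects only one can give little, however potent it is.

For tRNA halves, cutting starts when RNases leave their inhibitor RNH1, and accumulation rises when oxidation inhibits RTCB, a ligase that probably rejoins the pieces. Arsenite triggers release without detectable RTCB inhibition, so expect only 1–2% of tRNA to be cleaved. That cleavage also resists the antioxidant N-acetylcysteine (NAC), so even a brighter band at a higher dose wouldn't implicate oxidation. Peroxide inhibits RTCB but leaves the RNases bound, and its nearly empty lane could persuade you that oxidation does nothing.

Try 100 µM menadione for two hours, and preferably make it the primary treatment. It produces both events, and NAC abolishes its effect. This pattern hasn't held in every lab, so test it beside vehicle, 5 mM NAC, and menadione plus NAC. Include a non-thiol antioxidant too, as NAC can consume menadione directly. Reprobe for precursor tRNA-Tyr fragments, which mark RTCB inhibition. Fragments without halves suggest that the RNases remain inhibited, while modest halves without fragments suggest active RTCB. Adjust dose and time until both appear.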